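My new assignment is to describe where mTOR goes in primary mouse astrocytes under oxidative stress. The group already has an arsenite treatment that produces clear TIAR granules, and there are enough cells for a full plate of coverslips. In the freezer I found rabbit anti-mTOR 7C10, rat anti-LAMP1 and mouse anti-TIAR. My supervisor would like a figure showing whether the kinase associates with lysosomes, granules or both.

Most people would start by putting those three antibodies on one coverslip. I would probably get convincing lysosomes and blank granules, but 7C10 can give that picture even when another antibody finds mTOR in the granules. A clean knockdown would not alert me, because it only tests staining that is there. What this job needs above all is a separate mTOR antibody for each pool.

First, I will look for Santa Cruz sc-1549-R to detect granule mTOR and check that it recognizes the mouse protein. Failing that, I will screen antibodies to other mTOR epitopes on arsenite-treated astrocytes.

Second, I will plate sister coverslips, with and without arsenite, and process them together using paraformaldehyde and Triton. One of each pair gets 7C10 and the other gets sc-1549-R, since an anti-rabbit secondary would bind both. With cross-adsorbed secondaries, my rat and mouse markers can go on every coverslip.

Third, a further pair gets Raptor. It can abandon lysosomes for granules while 7C10 staining persists, so I cannot label lysosomal mTOR as mTORC1 by default. If I see Raptor in granules without mTOR, I will question my antibody first.

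Fourth, I will make LAMP1 and TIAR masks and take the ratio of signal inside each to signal in nearby cytoplasm. Each antibody gets its own plot, with no attempt to apportion total mTOR. Lysosomes may gather beside the nucleus, so the markers must decide what any bright patch is.

Finally, I will knock down mTOR to test both stains, particularly the granular one, and deplete RagA and RagB to see whether the lysosomal stain disperses. The selectivity is a qualitative finding with no tested explanation, and cross-reactivity is still possible. I need these controls before assuming that astrocytes behave like HeLa cells.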